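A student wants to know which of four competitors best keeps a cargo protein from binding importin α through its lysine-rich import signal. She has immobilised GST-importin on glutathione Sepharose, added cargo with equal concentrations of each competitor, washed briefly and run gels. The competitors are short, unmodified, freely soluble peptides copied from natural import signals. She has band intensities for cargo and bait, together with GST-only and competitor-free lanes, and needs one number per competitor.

Retained cargo equals bait multiplied by occupancy, plus background. Within the linear range, R = (cargo band − GST-only background)/bait band is therefore proportional to occupancy. Taking a ratio cancels the constant, so inhibition = 1 − R/R0, where R0 comes from the competitor-free lane.

This reasoning breaks when competitors adsorb to resin, as divalent photoswitchable tweezers can, and solution anisotropy is then needed. Her competitors are plain soluble peptides without those sticky aromatic frameworks. She should keep the pull-down, calculate inhibition for each peptide and rank the averages across repeats.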